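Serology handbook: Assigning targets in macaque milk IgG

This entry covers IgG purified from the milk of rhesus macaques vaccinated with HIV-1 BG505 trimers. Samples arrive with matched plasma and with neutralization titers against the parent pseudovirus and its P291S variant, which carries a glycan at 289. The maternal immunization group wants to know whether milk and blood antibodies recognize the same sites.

1. Make no assignment from the incoming titers. P291S obstructs C3/V4 antibodies as well as 241/289 hole antibodies, so milk and plasma can both lose activity while targeting different sites. The double knock-in presumably shares this fault.

2. Assay the parent, S241N, P291S and T465N stocks side by side with the individual 339, 363 and 392 glycan knockouts and the 357–360 and 396 mutants. Only the combined profile distinguishes the sites. When material is short, retain the parent, all three knock-ins, 339 and 357–360.

3. Add a reference hole antibody, which should neutralize most C3/V4 mutants, and a broadly neutralizing antibody, which exposes stocks with altered overall sensitivity.

4. Express activity as 100 × parent IC50 / mutant IC50 for IgG, and 100 × mutant ID50 / parent ID50 for plasma. Mark results below 50%. Lower that limit if repeats approach twofold variation, because noise could cross it.

5. Record "probable hole" when S241N is marked and C3/V4 mutants mostly are not. The qualifier matters because S241N can also block fusion-peptide antibodies.

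6. Record "C3-region" for marks at 357–360 or 396, since C3/V4 and C3/465 overlap there. Refine this to guinea pig-type C3/V4 if glycans 339/392 are needed and S241N is tolerated, even when P291S escapes. Independence from these glycans does not exclude the region.

7. Favor C3/465, the usual dominant response in macaque blood, when C3-region and T465N marks coincide and the other knock-ins are largely tolerated. T465N alone is insufficient, because it also affects some V1 and interface antibodies and is untested on guinea pig C3/V4 antibodies.

8. Score combined S241N and C3/V4 losses separately, as several responses may coexist. Leave isolated P291S losses unresolved.

9. Verify important calls, because the evidence behind these rules is limited. Separate mutations of a required glycan's asparagine and its serine or threonine should both cause escape. Compare negative-stain footprints with references when monoclonals are available.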